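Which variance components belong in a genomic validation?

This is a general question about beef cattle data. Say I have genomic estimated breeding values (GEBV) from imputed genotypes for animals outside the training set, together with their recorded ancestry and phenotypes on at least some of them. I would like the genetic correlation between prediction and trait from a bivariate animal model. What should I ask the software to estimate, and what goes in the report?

The usual shortcut fixes the GEBV residual variance and covariance near zero, and its flaw is that it takes a heritability of 1 for granted. With imputed genotypes and recorded pedigrees, some beef populations do come out near 1, but others go as low as about 0.4. The shortcut prevents you from seeing which kind you have.

Remove pedigree mismatches, trace at least three ancestral generations where you can, pre-adjust the phenotypes and discard one-record contemporary groups. In REML, give the GEBV a mean and the phenotype a contemporary group effect. For 200-, 400- or 600-day weight, add maternal genetic and permanent environmental effects.

Now estimate both additive variances, their covariance and, crucially, both residual variances. Since some of your animals have both observations, estimate the residual covariance too. Whether this improves the accuracy estimate is unsettled, but it does expose GEBV variation that departs from the pedigree, for just two more parameters.

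From that run, report the genetic correlation and the GEBV heritability, calculated as its additive variance over its total variance, with a standard error on each.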